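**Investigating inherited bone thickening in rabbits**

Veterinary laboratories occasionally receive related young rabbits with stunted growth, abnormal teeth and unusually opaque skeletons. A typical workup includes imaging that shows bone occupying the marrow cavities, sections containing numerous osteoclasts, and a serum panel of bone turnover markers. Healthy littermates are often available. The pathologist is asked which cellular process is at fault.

The diagnosis should rest on a functional culture for each affected family. In osteoclast-rich mice, serum CTX may reach two to three times normal even when the cells remove almost no bone. The probable cause, a huge cell population on an expanded surface, could apply equally to rabbits. Expressing CTX relative to TRAcP 5b is unreliable, because one trafficking fault can suppress both resorption and TRAP release.

When marrow is obliterated, obtain precursors from the spleens of affected and healthy littermates. Differentiate them on bone slices with M-CSF and RANKL. The mouse doses, 25 and 50 ng/ml respectively, are only starting points and should first be tried on healthy rabbit cells. Measure pit area and medium CTX, and divide each by the number of multinucleated TRAP-positive cells in parallel wells.

Resorption is defective when osteoclasts form but the confidence interval of the affected/healthy ratio lies below a margin chosen beforehand from healthy variation. Normal cultures neither establish excess formation nor exclude a defect imposed by the body.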